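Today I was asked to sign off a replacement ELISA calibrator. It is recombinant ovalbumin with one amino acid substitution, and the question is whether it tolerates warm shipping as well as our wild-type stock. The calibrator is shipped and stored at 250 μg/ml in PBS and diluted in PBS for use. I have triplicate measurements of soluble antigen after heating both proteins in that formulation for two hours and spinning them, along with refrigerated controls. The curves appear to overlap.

Can I trust overlapping curves from buffer alone? I would hesitate if the claim concerned life inside a cell. There, abundant macromolecules favour self-association, and a variant that looks normal in PBS can turn out to be less stable. For that question I would heat both proteins with and without 30% Ficoll and compare the gaps between their midpoints.

This calibrator, however, spends its whole life in dilute PBS, and it was heated at the concentration we ship. There is no crowding in the vial for the assay to have missed. Adding Ficoll would describe conditions the product never meets, so the existing design is the right one.

I will express each reading as a percentage of that protein's refrigerated control, fit the temperature at which half remains, and calculate T50(variant) − T50(wild type) with a confidence interval. If the interval excludes any drop larger than our acceptance limit, I will sign off the heat comparison. My note will say that the two proteins have comparable heat stability in the shipping formulation.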